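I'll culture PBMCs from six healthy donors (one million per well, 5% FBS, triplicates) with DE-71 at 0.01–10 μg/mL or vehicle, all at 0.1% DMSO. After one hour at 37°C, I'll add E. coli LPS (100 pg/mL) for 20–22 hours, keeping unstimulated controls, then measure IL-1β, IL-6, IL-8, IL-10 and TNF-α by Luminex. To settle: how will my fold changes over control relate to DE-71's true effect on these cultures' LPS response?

I start with what the beads report, which is cytokine captured from the supernatant after accumulating overnight. If DE-71 did nothing, treated and vehicle wells would contain the same amounts and give ratios near one. Brominated diphenyl ethers should neither bridge the antibody pairs nor mimic the phycoerythrin signal, so I see no likely direct source of false readings.

Could DMSO distort the baseline? It can alter cytokine secretion, but substantial effects generally need roughly 0.5–1% or more. Here it is 0.1% in both numerator and denominator, so any proportional effect cancels. To mislead me, it would have to interact strongly with DE-71 specifically, which is unlikely at that level.

I also wonder whether the stock could stimulate cells by itself, for example through endotoxin, since 100 pg/mL LPS leaves room for a larger response. That would take roughly tens of nanograms per millilitre in the DMSO stock, which is improbable for a synthetic chemical. Such contamination would also raise cytokines in DE-71 wells without LPS.

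Then I consider what could hide a change. A million stimulated PBMCs can produce roughly tens of nanograms per millilitre of IL-6 and IL-8, above many kits' top standards. Saturated readings would compress ratios towards one, but this is visible against the standard curve and handled by ordinary dilution, perhaps 1:20 to 1:100, with a less diluted aliquot for the other cytokines.

I therefore expect your fold changes to track DE-71's true effect on these cultures in both direction and approximate size. Divide each in-range DE-71 plus LPS concentration by the same donor's vehicle plus LPS concentration. Ratios above one will indicate greater net cytokine accumulation over 20–22 hours, and ratios below one will indicate less, at the nominal dose you added.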